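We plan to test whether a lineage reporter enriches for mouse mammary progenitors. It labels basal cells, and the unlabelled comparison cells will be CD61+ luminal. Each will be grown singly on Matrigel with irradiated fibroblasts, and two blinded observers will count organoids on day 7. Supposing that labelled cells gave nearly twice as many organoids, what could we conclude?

Every candidate here must clear a threshold before it is credited with any function. When some functional cases naturally fall short, failures collect in their class, and the survivors appear to confirm the criterion. Root DNA offers an example: soil-kit extracts with dreadful absorbance ratios can amplify well, so rejecting them without a trial PCR wastes usable samples.

Visibility is our purity ratio, and the ability to yield colonies is the function. Luminal progenitors make small clones, and about half go unseen, whereas inspection serves basal cells reasonably well. That alone could produce the supposed difference, with both observers in perfect agreement. We could conclude that labelled cells form visible organoids more often, but not that the reporter enriches for progenitors.

To test enrichment, replate all the wells individually, apparent blanks included. Release the cells with 5 mg/ml dispase for 60–90 minutes at 37°C, then 0.25% trypsin/EDTA for 3–4 minutes. Grow them in an adherent colony assay for 6–7 days, and score each original well for any epithelial colony. Claim enrichment only if the proportion of positive wells remains higher for labelled cells. Report median output per positive clone separately, since the reporter may simply mark progenitors with more descendants.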